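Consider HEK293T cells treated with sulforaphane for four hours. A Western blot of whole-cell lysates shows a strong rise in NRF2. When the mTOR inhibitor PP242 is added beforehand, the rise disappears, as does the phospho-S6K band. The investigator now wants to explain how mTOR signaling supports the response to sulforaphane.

Whether mTOR contributes at all must be settled first. In HEK293T cells, PP242 can prevent NRF2 induction while Torin1, rapamycin and starvation leave it intact. Rapid turnover means that NRF2 needs continued synthesis, but that synthesis need not depend on mTORC1.

Compare those four treatments with vehicle, each with and without sulforaphane, at constant oxygen. Torin1 is the most informative because it inhibits the same active site with a different chemical scaffold. Start at 250 nM, and titrate it and PP242 to equal suppression of phospho-S6K and phospho-4E-BP1. Calculate induction as loading-normalized NRF2 with sulforaphane minus that without, and test each treatment's induction directly against vehicle's.

A block unique to PP242 is probably off-target. A block shared by Torin1 makes mTOR plausible and calls for genetic confirmation. Only then should the affected step be sought.

The evidence for this discrepancy is limited, and results differ between laboratories, so verify it with your own cells and activator.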